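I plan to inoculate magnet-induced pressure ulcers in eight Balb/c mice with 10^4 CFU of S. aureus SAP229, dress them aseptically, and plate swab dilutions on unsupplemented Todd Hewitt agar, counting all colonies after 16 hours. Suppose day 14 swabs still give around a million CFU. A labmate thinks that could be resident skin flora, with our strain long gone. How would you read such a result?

Your labmate has a fair point about the plates. Unsupplemented Todd Hewitt agar will grow resident staphylococci, enterococci and other mouse bacteria, and aseptic dressing doesn't remove organisms already in the skin and follicles. Residents can reach high numbers in an open wound, so a total count doesn't establish identity.

For their explanation to hold, though, your strain must have been cleared or displaced while the wound continued to support a million other bacteria per swab. A magnet-induced ulcer contains poorly perfused, dead tissue, where S. aureus grows well and neutrophils work badly. An inoculum of 10^4 CFU gets a head start and needs only about seven net doublings to reach a million. Persistence for two weeks in that setting is unsurprising, whereas healing sufficient to clear it should generally bring the total count down too. Some admixture is plausible, but even if half the colonies were residents, your estimate would be off by only 0.3 log. They would have to account for nearly every colony to overturn the conclusion that your strain persisted.

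You can also settle this cheaply, because SAP229 is a bioluminescent strain. Image the counting plates in a luminescence imager while the colonies are fresh, and compare the glowing colonies with the total. Residents won't glow. If many colonies are dark, test a few for coagulase or with an S. aureus-specific PCR before calling them contaminants.

I would read a million CFU on day 14 as persistent SAP229, perhaps with a minority of resident flora, and would consider complete replacement unlikely. Go ahead as planned and record the luminescent fraction to answer your labmate. Report the result as recoverable surface burden, since a swab doesn't measure the deeper tissue.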